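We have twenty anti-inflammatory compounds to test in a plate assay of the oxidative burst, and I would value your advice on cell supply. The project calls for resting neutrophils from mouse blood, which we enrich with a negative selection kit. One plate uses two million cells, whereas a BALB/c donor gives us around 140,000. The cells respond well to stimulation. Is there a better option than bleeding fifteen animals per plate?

Your kit may be discarding neutrophils that have platelets stuck to them, and slow spins remove only unbound platelets. Look for CD41 on Ly6G-positive blood cells. If it is frequent, eliminate platelets before bleeding: with ethical clearance, give roughly 2 µg/g of intravenous depleting anti-GPIbα, wait several hours to a day, and verify over 90% depletion. Treated mice bleed easily, so be gentle. Yields may rise two- to threefold, but data are sparse. Before screening, use isotype controls to confirm better recovery with unchanged resting and stimulated burst signals.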